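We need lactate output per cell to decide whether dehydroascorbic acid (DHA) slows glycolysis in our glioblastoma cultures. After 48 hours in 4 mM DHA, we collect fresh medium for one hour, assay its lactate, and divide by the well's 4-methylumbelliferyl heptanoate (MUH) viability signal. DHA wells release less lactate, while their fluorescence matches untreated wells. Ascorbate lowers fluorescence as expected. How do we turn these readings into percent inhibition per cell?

Begin with how the denominator arises.

1. Lactate release is L = qN, where q is output per cell and N is cell number. Blank-corrected fluorescence is F = kaN, where a is esterase activity per cell and k is a constant.

2. Express each quantity as a ratio of treated to untreated. Then L ratio / F ratio = q ratio / a ratio. Your calculation gives output per cell only if a is unchanged.

3. Suppose N halves while a doubles. Fluorescence stays level and lactate halves, so you would report 50% inhibition with no change in q. MUH can miss a deficit approaching this size in DHA-treated glioblastoma cells. The evidence covers few lines, and increased esterase activity is an untested explanation.

4. Ascorbate's response tells you nothing about a under DHA. The unchanged DHA signal therefore needs an independent measurement, which the protein stain sulforhodamine B (SRB) supplies.

5. Repeat the experiment at a density within both assays' linear ranges. Collect the medium, read MUH, and immediately wash those wells twice with cold PBS. Fix with 10% trichloroacetic acid for 30 minutes at 4 °C, rinse four times with water and dry.

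6. Apply 0.4% SRB in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and subtract absorbance at 620 nm from that at 520 nm.

7. Calculate 100 × (treated − blank) / (untreated − blank) for each assay and report both. Because protein per cell can also vary, count cells in parallel wells.

8. If SRB and counts decline while MUH holds steady, drop MUH as the denominator. Use the counts to obtain percent inhibition = 100 × (1 − L ratio / N ratio).

If lactate and cell number fall in proportion, having fewer cells explains the whole decrease.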